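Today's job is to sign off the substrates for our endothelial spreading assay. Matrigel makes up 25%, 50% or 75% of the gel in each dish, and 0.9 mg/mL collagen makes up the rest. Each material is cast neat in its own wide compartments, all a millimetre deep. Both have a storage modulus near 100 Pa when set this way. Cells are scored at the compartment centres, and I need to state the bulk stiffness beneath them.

Do the pure gel readings cover every dish? They would not if the two liquids were stirred together before setting, since mutual dilution and poorer fibril connections tend to soften blends with 50% to 75% Matrigel. But these materials set in separate compartments at full strength. The percentages only tell me how much of the dish each occupies, and every scored cell sits on a pure gel. I will use the existing measurements, record a bulk G′ of about 100 Pa throughout, and release the dishes for seeding.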